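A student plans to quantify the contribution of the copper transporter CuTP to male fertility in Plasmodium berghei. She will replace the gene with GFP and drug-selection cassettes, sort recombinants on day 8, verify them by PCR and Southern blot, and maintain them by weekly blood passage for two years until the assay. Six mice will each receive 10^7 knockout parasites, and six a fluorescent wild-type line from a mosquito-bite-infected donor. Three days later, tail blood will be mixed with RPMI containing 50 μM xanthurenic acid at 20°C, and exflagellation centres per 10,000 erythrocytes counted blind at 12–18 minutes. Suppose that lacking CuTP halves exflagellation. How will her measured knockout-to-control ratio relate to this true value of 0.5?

Exflagellation centres per 10,000 erythrocytes reflect three things multiplied together: parasitaemia, the fraction of parasites that are mature male gametocytes, and the fraction of those males that release gametes. You want the effect of CuTP, but a line that makes fewer gametocytes for any other reason will also give a low count.

One possibility is an unrelated defect picked up during transfection and selection. That happens occasionally, but it would have to affect much of your sorted population to shift the ratio substantially, so I wouldn't expect it to dominate.

The two years of blood passage are much more serious. That is about a hundred passages and roughly 700 asexual cycles without a mosquito. Gametocytes are a dead end under syringe transfer, so mutants that stop making them, for example through loss of ap2-g function, have a growth advantage. P. berghei commonly loses much or all of its gametocyte production on this timescale. Your control has just come through a mosquito, which selects for sexual competence. Even if CuTP did nothing, you could therefore see few or no centres in the knockout, while its PCR, Southern blot and parasitaemia all looked fine.

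Your measured ratio will most likely fall well below 0.5, possibly to zero, exaggerating the contribution of CuTP. For illustration, if passage left a fifth of normal gametocyte production, you would measure about 0.1, although the actual loss can't be predicted. Freeze stocks as soon as the line is verified, and assay freshly thawed, low-passage parasites against a parental control with a matched history. Count mature male gametocytes in the same blood so that you can also express exflagellation per male, and confirm the effect with an independent knockout or complementation.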